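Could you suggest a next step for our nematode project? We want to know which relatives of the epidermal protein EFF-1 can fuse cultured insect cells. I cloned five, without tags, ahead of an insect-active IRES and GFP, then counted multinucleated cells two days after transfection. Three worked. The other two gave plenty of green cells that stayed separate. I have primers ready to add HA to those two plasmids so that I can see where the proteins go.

Hold the HA primers and remove the IRES-GFP first. That cassette can make a weak fusogen look inactive, and GFP is translated independently, so green cells don't establish that enough fusogen was made. A tag could impair the protein further.

Express all five untagged, each alone on its transcript, in one backbone. Include EFF-1 and empty vector, and transfect GFP into parallel wells. Decide which proteins fuse from these plasmids. Evidence for the cassette effect is limited and may not extend to your family, so run the old constructs alongside and score them together.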